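A Notch reporter is meant to show which cells are receiving the Notch signal. In the fly gut, the standard one marks strongly signalling cells but leaves stem cells dark, although a more sensitive reporter reveals their activity. Any test suited to the strongest case can turn "less" into "none".

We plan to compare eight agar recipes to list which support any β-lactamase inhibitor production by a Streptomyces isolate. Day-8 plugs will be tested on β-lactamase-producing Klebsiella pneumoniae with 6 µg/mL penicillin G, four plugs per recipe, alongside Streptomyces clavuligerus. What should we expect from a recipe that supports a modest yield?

This plan also asks a test established on large signals to recognise small ones, which may sink into background. S. clavuligerus stands for the bright cells and the modest culture for the stem cells. It may give no zone, probably because partly inhibited enzyme copes with so little penicillin, and its recipe would be wrongly struck off.

The fly work needs a different reporter, whereas this assay needs a different dose. Weak activity invisible at 6 µg/mL can show at 60, and the strong control gives no warning.

1. Test every recipe at 0, 6 and 60 µg/mL penicillin G.
2. Confirm that sterile plugs of each medium give no zone and that the lawn is confluent at 60. If it thins, use the highest dose allowing even growth.
3. Read zones without penicillin as antibiotic activity, and zones only at the top dose as probable weak inhibition.
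4. Enter "not detected" only when all three plates lack zones.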